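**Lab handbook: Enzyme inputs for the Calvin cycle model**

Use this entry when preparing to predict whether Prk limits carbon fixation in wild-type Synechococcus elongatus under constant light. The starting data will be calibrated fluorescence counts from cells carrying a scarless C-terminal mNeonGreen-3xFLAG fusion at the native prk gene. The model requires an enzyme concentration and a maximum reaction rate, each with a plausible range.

1. **Confirm that the line is fully segregated and markerless.** Every chromosome copy must carry the tag, and the selection cassette must be gone. Lines that keep a cassette containing a second mNeonGreen and an added terminator are generally brighter, and that extra light may not be from Prk.

2. **Record the count as belonging to the tagged strain.** Under these conditions, tagged Prk is about half as abundant as wild-type Prk. Entering it directly would halve the modelled capacity and could create a false bottleneck. Broad agreement between fluorescence and native abundance across proteins is no safeguard, because a shared loss preserves the trend.

3. **Measure R, the tagged-to-wild-type abundance ratio.** This step matters most. Grow replicates of both strains under matched conditions, and blot dilution series with an antibody to native Prk so that you compare both forms within the linear range. Without an antibody, use mass spectrometry on peptides common to both forms.

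4. **Normalize to total protein.** Never use Gap2 as the reference. It forms a complex with Prk and also falls when Prk is tagged, which would mask the difference.

5. **Convert the count.** If R is near one, keep the count. If it clearly differs, use native copies = tagged copies / R.

6. **Double the count while R is pending.** A loss is likelier than a gain. Since this is only a first estimate, include runs with no loss and with a loss well beyond half.

7. **Calculate the inputs.** Divide native copies by Avogadro's number and cell volume in litres to obtain molar concentration. Multiply the active-site concentration by the turnover number to obtain the maximum rate.

8. **Check whether the prediction changes across the range.** If it holds throughout, proceed with the doubled value marked as provisional. If Prk is limiting in only some runs, measure R before naming it as the bottleneck.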